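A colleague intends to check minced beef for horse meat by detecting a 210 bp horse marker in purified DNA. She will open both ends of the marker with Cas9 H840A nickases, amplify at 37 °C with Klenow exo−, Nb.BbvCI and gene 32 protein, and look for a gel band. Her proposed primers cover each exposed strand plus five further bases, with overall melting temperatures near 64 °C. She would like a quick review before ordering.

The primers need longer 3′ ends. In this chemistry, as established with PCR fragments and human and soybean DNA, exponential amplification depends on the overhang reaching past the flap into the duplex between the nicks. Expect the same with horse DNA. Five bases pair far too weakly, a fact the 64 °C figure hides, so adulterated beef could look clean. She should enter only the bases beyond each flap into her Tm calculator, extend them along the marker, and order once both overhangs score above 50 °C.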